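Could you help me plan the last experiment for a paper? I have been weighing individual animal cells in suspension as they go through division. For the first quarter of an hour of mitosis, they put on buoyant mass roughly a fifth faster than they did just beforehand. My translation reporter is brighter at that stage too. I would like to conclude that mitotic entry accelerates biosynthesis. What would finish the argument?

Buoyant mass registers dissolved solutes as well as macromolecules, and animal cells swell in early mitosis, possibly by importing ions. A few tenths of a percent of added mass could explain your acceleration, however bright the reporter is. I would weigh cells again in vehicle or 10 µM EIPA, checking that the drug prevents swelling and spares G2 growth. Run the translation assay in both conditions. If the acceleration disappears with translation intact, call it swelling-associated. If it survives, your conclusion gains support. If translation drops, the test is inconclusive.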